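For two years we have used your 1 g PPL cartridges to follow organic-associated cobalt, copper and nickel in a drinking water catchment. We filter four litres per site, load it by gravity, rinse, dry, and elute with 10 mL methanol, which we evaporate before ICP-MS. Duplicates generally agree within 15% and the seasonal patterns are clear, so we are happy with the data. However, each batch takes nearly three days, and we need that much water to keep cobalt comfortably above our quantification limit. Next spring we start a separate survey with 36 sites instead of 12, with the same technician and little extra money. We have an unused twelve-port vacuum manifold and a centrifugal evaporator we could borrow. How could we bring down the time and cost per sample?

You don't mention acidifying. If you load at natural pH, try pH 2 with trace-metal HCl. PPL then retains much more organic matter, outweighing the complexes that dissociate. Cobalt yield can roughly quadruple from fresh water near pH 8, so one litre may do. Results won't be directly comparable with your existing series.

I'd also use both devices.

1. Load twelve samples together at about 10 mL/min, feeding from the bottles through acid-cleaned tubing, with a vacuum-rated waste trap. Each litre takes 100 minutes.
2. Evaporate the eluates together, after checking the evaporator's methanol compatibility and metal blanks.
3. If your ICP-MS uptake allows, halve the final acid volume. Half the water on a cheaper 500 mg cartridge, eluted with 5 mL, then gives the same cobalt concentration and carbon loading per gram, with half the filtering.

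Before spring, compare both methods in duplicate at three contrasting sites, including your lowest in cobalt. Run full blanks, since contamination matters more in smaller volumes. If recovery falls, slow the flow. If cobalt becomes marginal, keep four litres and load under vacuum.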